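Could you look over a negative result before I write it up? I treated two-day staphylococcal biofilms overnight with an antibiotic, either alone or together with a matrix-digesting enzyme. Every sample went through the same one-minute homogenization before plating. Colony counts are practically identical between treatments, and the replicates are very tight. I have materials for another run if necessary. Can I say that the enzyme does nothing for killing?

Not yet. The enzyme may break apart clusters that your homogenizer leaves intact. Since a cluster and a lone cell each make one colony, fewer survivors in smaller groups can give an unchanged count. Tight replicates simply measure that biased count precisely.

Use the next run to add vehicle and enzyme-only wells, and plate the treatment liquid and rinses as well. If enzyme alone raises counts over vehicle, suspect dispersal, though a flat result cannot rule it out.

Above all, put the suspensions you plate under a microscope. If their clumping differs, wash away the antibiotic, divide the samples from every arm, and briefly digest one half with enzyme. You will have to validate this yourself: find an exposure at which counts stop rising, check that it spares a dispersed control culture, and confirm that particle sizes now agree across arms.

Then repeat your comparison. Lower combination totals support extra killing, while equal totals mean none was detectable. For now, write that recoverable CFU did not differ and that disaggregation could have masked killing, without claiming that it did.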